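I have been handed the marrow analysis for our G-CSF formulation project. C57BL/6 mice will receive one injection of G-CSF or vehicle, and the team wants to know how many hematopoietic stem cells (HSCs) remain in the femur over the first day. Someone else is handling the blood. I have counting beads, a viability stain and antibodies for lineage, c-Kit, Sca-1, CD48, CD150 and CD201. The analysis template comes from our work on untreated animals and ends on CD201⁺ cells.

The last gate has to change. Four hours after LPS, HSCs lose much of their CD201 although conventional counts stay level, and G-CSF also lowers CD201. With this template, a cell that stayed in the femur and dimmed would look mobilized. A halving of the positive fraction would read as half the HSCs leaving, even if none had. Swapping Sca-1 out in favor of CD201 would have the same flaw.

I cannot assume that the conventional total will be stable here. The evidence for that is slight and covers one early LPS condition, and G-CSF can really move HSCs into blood. I will start with a pilot at baseline, four hours and 24 hours, with matched vehicle mice.

My procedure for every sample will be this:

1. I will record what fraction of the femur's marrow I stain and how many beads I add.
2. I will gate live singlets, then Lin⁻ cells, then c-Kit⁺ Sca-1⁺ cells, and stop at CD48⁻ CD150⁺.
3. My count per femur will be (HSC events ÷ bead events) × beads added ÷ fraction stained.
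4. I will set a CD201 cutoff with a fluorescence-minus-one tube, and list intensity, percent positive and the size of each subset beside the total.
5. I will overlay Sca-1 and c-Kit for the two arms. If they shift along with the total, I will count with and without Sca-1 to see whether progenitors might be entering the gate.

If positives fall, negatives rise and the sum holds, I will call it a phenotype change. If the sum falls, I will check the blood results before attributing it to mobilization.

The negative cells stay in my count. In untreated mice they are weaker engrafters with a myeloid bias, but they can make multiple lineages and restore both subsets. My report will say "phenotypic HSCs" unless we also transplant.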